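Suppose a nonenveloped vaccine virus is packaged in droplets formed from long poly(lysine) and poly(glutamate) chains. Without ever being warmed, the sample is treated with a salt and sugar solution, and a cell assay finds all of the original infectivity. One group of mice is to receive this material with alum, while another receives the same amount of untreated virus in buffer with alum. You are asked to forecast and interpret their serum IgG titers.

A virus can remain fully able to infect cells while being presented poorly to the immune system.

**Question 1. Which group will probably make more IgG?**

The untreated-virus group probably will. The recovered sample still contains polypeptides, which may cover important epitopes or compete for alum. Count them as likely interference, despite the reputation of polycations as adjuvants.

**Question 2. Would a lower titer prove that the polypeptides were responsible?**

It would not, because the salt and sugar also differ. Add a group given free virus in release solution, another given that mixture with polypeptides, and a control given polypeptides without virus. Keep antigen and alum doses matched across the virus groups. Stepwise comparisons then separate the vehicle, the polymers, and the packaging itself.

**Question 3. What would justify saying that the response was preserved?**

Titrate sera against native virus and calculate the geometric mean titer ratio, recovered over untreated. Its lower confidence bound must clear a margin chosen beforehand. The forecast rests on little evidence, so only your own pilot can supply the size of any shortfall.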